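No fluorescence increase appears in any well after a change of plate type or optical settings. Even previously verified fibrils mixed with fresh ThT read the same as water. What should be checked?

Check first that the read direction matches the plate. Bottom reading through a solid black plate gives only background, as does top reading through a foil seal. Use bottom optics with a black, clear bottom plate, or top optics with no seal or a transparent one.

Next, confirm excitation near 440 nm and emission near 480 to 485 nm, with bandwidths around 10 to 20 nm. On a filter instrument, check that the installed filters and dichroic match the software. Then look for a very low gain, and reset it so that a fibril well reads about half of full scale. Finally, select the correct plate definition and wells, and redo the read height, since a wrong geometry can make the beam miss the liquid.

The quickest test is to put about 5 to 10 µM fibrils with 20 µM ThT, dye alone and water into both plate types, then read each unsealed with the old and new protocols. An earlier data file should record the working settings. Failure that follows the plate or protocol tells you which to fix.

If every combination fails, try the same mixture in another fluorimeter. A signal there points to your reader's lamp or optics, so contact whoever maintains it. Otherwise, remake the ThT from powder and resuspend the fibrils thoroughly, as they settle during storage.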